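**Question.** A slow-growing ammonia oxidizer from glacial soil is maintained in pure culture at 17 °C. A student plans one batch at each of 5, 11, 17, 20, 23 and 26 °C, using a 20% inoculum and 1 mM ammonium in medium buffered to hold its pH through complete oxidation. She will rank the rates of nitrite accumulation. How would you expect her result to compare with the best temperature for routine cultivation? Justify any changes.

**Model answer.** Ammonia oxidation releases acid, but the buffering rules out falling pH as a source of bias. The weakness is that the observation covers far fewer generations than the use to which it will be put. When a stress takes several generations to show, an early measurement makes tolerance look greater than it is. For heat, the probable reason is cumulative cell damage, though this is unproven.

Her inoculum permits log2(1/0.2), or about 2.3, doublings. Cells reared at 17 °C might complete these rapidly at 23 °C, and make some nitrite at 26 °C, without being able to live at either permanently. If her optimum and upper limit are wrong, they should therefore be too high. The size of the error can't be predicted, and this strain may show none.

A cold-adapted ammonia oxidizer can be fastest at first at a temperature it cannot sustain, and one extra subculture is insufficient because slowing can continue afterwards. She should passage triplicates at the apparent optimum, the adjacent temperatures and 17 °C at least three times, transferring 20% at a fixed point within 600–700 µM nitrite. Temperatures where rate or final nitrite keeps dropping relative to 17 °C are rejected. She should allow a year or more for the cold cultures, and report as the optimum the fastest temperature whose rates remain stable.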